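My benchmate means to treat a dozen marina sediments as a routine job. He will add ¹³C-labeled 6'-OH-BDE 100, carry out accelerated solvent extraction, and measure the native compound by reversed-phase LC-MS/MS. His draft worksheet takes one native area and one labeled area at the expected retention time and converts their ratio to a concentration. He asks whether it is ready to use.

The worksheet needs four areas. Under these conditions, analyte and label each produce an extra, slightly earlier peak, whose signal his calculation discards. Although the support is just one laboratory's experience, he should locate both peaks from each injection's labeled trace and divide the summed native areas by the summed labeled areas, for standards as well as samples. Relative recovery still runs at roughly half, so he must measure it with sediment spiked before extraction. Approve the worksheet once it sums both pairs and reports that recovery.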